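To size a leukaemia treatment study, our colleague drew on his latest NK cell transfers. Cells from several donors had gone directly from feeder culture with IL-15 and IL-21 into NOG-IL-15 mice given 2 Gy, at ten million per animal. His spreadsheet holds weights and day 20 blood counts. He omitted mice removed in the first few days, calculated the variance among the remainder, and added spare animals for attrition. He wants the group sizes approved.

These group sizes should wait, because the early removals may not be random. NK cells injected straight from expansion can cause rapid weight loss that is much worse with some donors. The survivors may therefore misrepresent both the mean and the variance, and adding mice corrects neither.

He should tabulate removals and 24–48-hour weight changes by donor, then obtain new estimates with rested cells. That means growing extra, washing on day 12, and culturing every donor's cells without IL-15 or any other cytokine until transfer on day 14. The dose should come from a viable recount. He should also replace 2 Gy, probably excessive for this strain, with 0.9 Gy four days before injection.

Resting can avert the reaction while maintaining engraftment, but the data are few and laboratories disagree. His pilot should cover each donor, include irradiation-only mice and record weights daily. If the cells still reduce weight, he can rest them for up to four days while monitoring viability. He should then recalculate group sizes, allowing for engraftment peaks that differ by tens of times between donors, and use tumour-burden variability for any efficacy endpoint.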